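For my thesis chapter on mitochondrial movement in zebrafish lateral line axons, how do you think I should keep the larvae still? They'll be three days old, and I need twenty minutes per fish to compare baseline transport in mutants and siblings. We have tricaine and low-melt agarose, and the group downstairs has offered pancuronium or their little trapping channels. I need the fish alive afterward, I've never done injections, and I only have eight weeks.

Use your tricaine and agarose, which is standard for lateral line transport imaging and allows easy recovery. Anesthetize in 0.016 to 0.02% buffered tricaine, then embed each larva on its side against a glass-bottomed dish in 1.2% low-melt agarose cooled to about 35 °C. Cover with the same tricaine solution, hold at 28 °C, and check blood flow before and after recording. Free the fish with fine forceps into fresh medium in numbered wells.

Tricaine suppresses neural activity, so match exposure times and interleave mutants and siblings, ideally genotyping afterward. Pancuronium is worth the trouble only if your question involves activity, as it may need injecting and recovery is slower. Channels mainly help with higher throughput. Practice on spare larvae in week one, then aim for three independent clutches.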